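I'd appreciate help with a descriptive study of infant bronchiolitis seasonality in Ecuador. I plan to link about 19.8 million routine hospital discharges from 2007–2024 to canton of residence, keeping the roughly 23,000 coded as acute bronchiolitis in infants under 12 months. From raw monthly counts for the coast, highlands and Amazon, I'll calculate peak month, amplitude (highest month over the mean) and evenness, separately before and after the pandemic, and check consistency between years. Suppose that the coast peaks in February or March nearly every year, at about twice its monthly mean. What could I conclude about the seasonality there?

Let's start with where these summaries come from. Peak month and amplitude are most at home in temperate surveillance data, where they rely on one main annual wave, adequate counts and steady recording. Tropical series can have two waves or wandering peaks, but we have a peak returning in the same two months nearly every year. We also have roughly 100 cases a month nationally, so probably dozens on the coast. Chance can inflate the highest month somewhat, but it would not keep choosing February or March.

Could recording itself be seasonal? We would need capture or diagnostic labelling to roughly double at the same time each year. These are infants sick enough to be admitted, recorded through a continuous discharge system, so that is implausible as the main cause. Greater awareness in season might sharpen an existing peak, and total discharges would readily expose any general reporting surge. Unequal month lengths change raw counts by only about 10% at most, and actually work against February.

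So we can conclude that coastal infant bronchiolitis admissions have a pronounced, reproducible annual peak in February–March, at about twice the monthly average. This coincides with the rainy season and is compatible with RSV, although these records alone establish neither the virus nor a climatic cause.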